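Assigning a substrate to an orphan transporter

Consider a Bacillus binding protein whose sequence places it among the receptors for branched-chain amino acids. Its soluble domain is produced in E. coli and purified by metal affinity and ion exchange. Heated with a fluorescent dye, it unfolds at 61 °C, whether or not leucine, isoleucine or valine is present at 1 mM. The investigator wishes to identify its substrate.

The first requirement is to strip the protein and repeat the original measurements. Host metabolites can survive chromatography inside the binding cleft, and a ligand that initially has no effect may raise the melting temperature by about 10 °C after exhaustive dialysis. Equilibrium theory predicts a shift even for occupied protein, but it is an unsafe reason to omit this step.

Dialyse against about four changes of strongly agitated buffer, because rebinding makes a single change inefficient. Retest the three amino acids at 1–2 mM with 20–40 µM protein, then extend to the remaining amino acids. If none responds, denature in 6 M guanidine hydrochloride, refold by two dialyses, filter, and rescreen material that melts cooperatively. Unrelated compounds come last.

Confirm shifts of about 2 °C or more by titration calorimetry, testing related compounds too. A stoichiometry that rises towards one with further stripping supports carryover, and mass spectrometry can examine occupancy directly. Such checks matter because the evidence covers few proteins, and stripping does not always reveal a ligand.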